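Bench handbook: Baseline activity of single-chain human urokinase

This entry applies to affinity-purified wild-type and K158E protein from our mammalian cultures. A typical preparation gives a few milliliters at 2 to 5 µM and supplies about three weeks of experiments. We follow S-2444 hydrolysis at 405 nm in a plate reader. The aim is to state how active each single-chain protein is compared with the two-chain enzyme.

Steps 1 to 3 matter most and apply equally to K158E. Despite its plasmin resistance, it can apparently be cleaved after residue 158 by urokinase. In plain buffer at 4 °C, enough active enzyme can accumulate to dwarf any intrinsic activity.

1. Immediately after dialysis, store the preparation in PBS, pH 7.4, with 10 mM benzamidine. This reversibly inhibits the enzyme thought to do the cutting.

2. On the assay day, concentrate one aliquot while it is still protected, then pass it through a size-exclusion column into inhibitor-free buffer. Any remaining benzamidine will make rates falsely low.

3. Without delay, assay 100 nM protein with 50 µM S-2444 at 37 °C. Include a blank and a two-chain standard. Dispose of spare eluate, which is now unprotected.

4. Run reducing and nonreducing gels every session, since two-chain enzyme coelutes with zymogen. Bands near 36 and 24 kDa after reduction signal activation. Unreduced bands near 38 and 20 kDa reflect cutting at Lys135/Lys136, which is not itself activating.

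5. Compute the apparent active fraction, f = v / [kcat × E × S / (KM + S)]. Here v is the blank-corrected rate in concentration per second, E is total enzyme, and S is substrate. Use the standard's constants, which should be near 8.5 per second and 44 µM.

6. Chart f against storage time, beginning with fresh material, because protection over weeks is unverified. Replace the batch if f increases beyond replicate error, even with clean gels. Report an upper limit when fresh protein cannot be distinguished from the blank.

7. To test for contamination, purify a catalytic serine-to-alanine mutant identically and keep it beside a sample of your protein, both uninhibited. It cannot cut itself, so its cleavage points to a foreign protease.

8. To check the cleavage site, look for peptides cut after Glu158 in a tryptic digest by mass spectrometry. This is worthwhile because the evidence for mutant activation remains limited.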